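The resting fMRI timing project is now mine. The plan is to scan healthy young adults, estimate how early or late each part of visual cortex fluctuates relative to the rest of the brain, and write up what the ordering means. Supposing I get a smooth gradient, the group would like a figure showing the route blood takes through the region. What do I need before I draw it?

I need a comparison in which the trigger doesn't travel. Healthy visual cortex shows a resting-like lag pattern even when stimulated all at once, since its vascular response times differ from place to place. My gradient therefore can't establish transit, or neural spread after global signal regression.

Labs disagree in their results, so I'll run wide-field checkerboard blocks in my own participants, center both lag maps within the activated area, and compare pattern and size. I expect a correlation around 0.6. With comparable sizes too, I'll leave off the flow arrows and name response timing as a plausible main explanation.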